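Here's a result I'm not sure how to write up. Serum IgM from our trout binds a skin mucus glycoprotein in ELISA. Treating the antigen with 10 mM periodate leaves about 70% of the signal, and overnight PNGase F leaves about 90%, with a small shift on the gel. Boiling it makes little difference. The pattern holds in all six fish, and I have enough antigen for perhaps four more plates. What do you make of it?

Heat-stable peptide epitopes are a reasonable bet, but glycans remain plausible because both treatments are partial. PNGase F leaves O-glycans intact, and periodate spares residues without vicinal diols, such as 3-substituted galactose or GalNAc. Damaging outer sugars may also expose inner ones, so don't read the remaining 70% as the peptide share.

I'd write: "Binding was largely retained after boiling, PNGase F (about 90%) and periodate (about 70%), suggesting predominantly heat-stable epitopes, which could be peptide or glycans that resist these treatments."

I'd use three plates and keep one spare:

- Repeat periodate at 10 and 20 mM (pH 4.5, one hour, dark, then borohydride), with mock treatment and lectins of several specificities, such as ConA, PNA and VVA, to see which sugars remain.
- Compete binding with exhaustively pronase-digested, heat-inactivated antigen. Retained inhibition favours glycans, while loss favours peptide.
- Titrate sera against your antigen, an unrelated mucin and blocker alone. Do this first, because trout IgM is often polyreactive, which could explain the whole pattern.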